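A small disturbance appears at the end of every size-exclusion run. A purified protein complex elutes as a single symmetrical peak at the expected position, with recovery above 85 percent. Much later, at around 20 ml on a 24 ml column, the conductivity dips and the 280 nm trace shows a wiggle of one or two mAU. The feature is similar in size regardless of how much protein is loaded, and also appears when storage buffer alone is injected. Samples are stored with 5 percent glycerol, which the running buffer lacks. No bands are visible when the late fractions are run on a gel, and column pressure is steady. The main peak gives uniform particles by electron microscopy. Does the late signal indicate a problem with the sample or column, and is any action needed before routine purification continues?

Nothing is wrong with the sample or the column, and you can carry on purifying as usual.

Around 20 ml on a 24 ml column is where small molecules elute, so you are seeing the storage buffer come through. Glycerol lowers the conductivity and changes the refractive index, which the UV detector registers as a small wiggle. Any difference in salt between the two buffers contributes too. Your buffer-only injection confirms this, since it gives the same feature without protein.

Keep running to about 1.2 to 1.5 column volumes so that the glycerol clears before the next injection. The dip is also a handy marker, as it should stay in the same place from run to run and grow with injection volume.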